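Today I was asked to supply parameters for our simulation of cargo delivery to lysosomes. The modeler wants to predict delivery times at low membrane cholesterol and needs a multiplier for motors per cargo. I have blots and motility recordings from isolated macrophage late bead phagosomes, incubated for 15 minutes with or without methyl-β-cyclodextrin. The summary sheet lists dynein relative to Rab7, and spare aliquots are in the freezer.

Every prediction will inherit this multiplier, so it must mean dynein per phagosome. The sheet gives dynein retention divided by Rab7 retention. Extraction can halve Rab7 and flotillin without releasing dynein, so I could accidentally give each simulated cargo twice its motors. Fitting motor number to reduced motility would err in the other direction.

I will match washed aliquots by optical density at 600 nm against a bead calibration and reblot within the linear range. Treated dynein divided by control dynein is my multiplier. I expect about one, but results elsewhere conflict, so my measurement decides.

The model also needs a separate clustering term, since retained motors can scatter and pull poorly together. I will trace at least 20 stained rims per condition blind, looking for a lower standard deviation at unchanged mean. Motile fraction, speed and stall duration will constrain function.

I will keep Rab7 loss as an alternative cause until we disperse clusters with cholesterol, Rab7 and dynein preserved. Predictions for intact cells need fresh retention measurements, because recruitment continues there.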